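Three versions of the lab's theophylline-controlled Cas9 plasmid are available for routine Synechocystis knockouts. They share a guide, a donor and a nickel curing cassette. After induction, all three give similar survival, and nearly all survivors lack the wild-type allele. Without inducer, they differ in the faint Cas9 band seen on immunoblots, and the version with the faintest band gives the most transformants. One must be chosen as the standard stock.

1. Check induced performance first. Choosing by low background goes wrong when it also leaves too little induced Cas9 to edit the many chromosome copies. Here all three versions already give fully segregated edits at similar yields, so that concern does not apply.
2. Stock the version with the faintest uninduced band. Less leak spares more transformants, and it costs nothing in editing here. There is no reason to rebuild it with a stronger promoter.
3. Induce, genotype and cure on nickel as usual, since the existing procedure works.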